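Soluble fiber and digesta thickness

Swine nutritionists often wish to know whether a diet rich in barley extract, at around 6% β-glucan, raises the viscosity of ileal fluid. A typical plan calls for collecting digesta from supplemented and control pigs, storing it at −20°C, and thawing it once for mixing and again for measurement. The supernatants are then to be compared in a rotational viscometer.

The important detail is that the samples pass from freezer to instrument without being heated. In that state, extract and control supernatants are nearly indistinguishable. Heating both leaves the extract several times to almost a hundred times as viscous, so the initial similarity cannot establish that the supplement is inactive.

Record each supernatant's viscosity, incubate it at 80°C for 10 minutes, cool it and record it again. Always set heated treatment against heated control. Because the better guide to viscosity within the animal has yet to be determined, include both measurements in the results.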